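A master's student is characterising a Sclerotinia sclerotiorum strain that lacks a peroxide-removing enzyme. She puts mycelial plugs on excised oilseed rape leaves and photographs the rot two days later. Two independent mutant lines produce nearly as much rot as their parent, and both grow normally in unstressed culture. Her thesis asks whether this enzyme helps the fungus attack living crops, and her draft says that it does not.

**1. What do her photographs establish?**

They show little effect on excised rape leaves. One assay can conceal an antioxidant defect, as detached tomato can with Botrytis. That evidence is limited and confounds species with detachment, so she should also compare attached and excised rape leaves.

**2. Which experiment should precede her conclusion?**

She should inoculate parent and mutants together on attached rape, bean and Arabidopsis, using three runs of five plants per host. She records how often lesions form and divides lesion area by the parent's mean for that host and run. She then fits strain, host and strain × host, accounting for run and plant. If the interaction is supported, she reports each host separately.

**3. If a defect appears on Arabidopsis, how can she link it to plant oxidants?**

She adds a line with impaired activation of RBOHD, the oxidative-burst enzyme. She divides the mutant/parent ratio on that line by the ratio on normal plants, which allows for the parent also benefiting. A confidence interval above one supports preferential rescue, even if recovery is incomplete.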